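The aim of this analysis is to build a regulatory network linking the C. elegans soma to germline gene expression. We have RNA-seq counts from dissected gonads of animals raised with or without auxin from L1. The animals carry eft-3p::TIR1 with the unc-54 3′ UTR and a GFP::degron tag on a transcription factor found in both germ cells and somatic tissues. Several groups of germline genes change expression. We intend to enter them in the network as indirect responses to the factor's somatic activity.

No gene will be labeled soma-responsive until we establish where the factor was lost. This driver can also degrade germline protein, so direct germline targets could be misfiled as indirect responses. Because support is limited to one target and results elsewhere are inconsistent, we will verify it ourselves.

1. Matching the sequencing conditions, we will average GFP over about three distal regions in the gonad's middle plane, located with a separate germline marker.
2. For every driver, with and without auxin, retention will equal (test − background)/(reference − background). Background animals will carry driver and marker without the tag. Reference animals will be tagged but lack TIR1.
3. We will remeasure responsive genes after sun-1p germline depletion and after ges-1p intestinal or lim-7p sheath depletion, cross-checking with germline-restricted versus whole-animal RNAi.

A gene will receive a somatic link only if it responds to somatic depletion while germline factor is preserved. A response to sun-1p will earn a germline link, and genes may have both. Changes supported only by unverified eft-3p data will remain unassigned.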